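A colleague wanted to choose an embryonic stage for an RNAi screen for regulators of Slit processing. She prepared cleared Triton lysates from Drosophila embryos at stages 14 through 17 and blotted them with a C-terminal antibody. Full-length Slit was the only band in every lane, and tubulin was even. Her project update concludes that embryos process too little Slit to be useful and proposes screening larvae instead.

Most people would first load more lysate or expose the blot longer. Neither recovers a fragment discarded with the pellet, so these blots cannot yet justify moving the screen.

Results differ between labs for unknown reasons. The C-terminal fragment can be clear near 80 kDa without collagenase, or scarcely visible until digestion reveals it near 40 kDa. She should establish what happens in her own preparations.

1. Inspect both sizes and reprobe with an N-terminal antibody. This matters most, because a fragment near 150 kDa indicates cleavage even without its partner. Verify any 80 kDa band in amontillado protease mutants, where it should nearly vanish.
2. If both C-terminal bands are missing, dissociate about 75 embryos in 500 µL of M3 medium with about six strokes of a loose Dounce pestle, without twisting. Adjust the strokes so that the medium contains Slit but no tubulin.
3. Spin at 4,000 × g for five minutes and blot the medium. Any concentrator should have a cutoff well below 40 kDa.
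4. Wash the cells in PBS, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase. Incubate for 20 minutes at room temperature beside a matched sample without enzyme.
5. Spin at 4,000 × g for seven minutes, then blot the supernatant and lysed pellet.
6. Extract the Triton-insoluble pellet in hot SDS, and check that collagenase does not create the fragment from soluble full-length Slit.

A band seen only after digestion is consistent with matrix retention, although it neither measures the amount retained nor excludes degradation. She can rank stages by fragment / (fragment + full-length) only if both forms are recovered and detected comparably. For now, her update should say that no C-terminal fragment was detected under these conditions and that the extent of cleavage is unknown.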